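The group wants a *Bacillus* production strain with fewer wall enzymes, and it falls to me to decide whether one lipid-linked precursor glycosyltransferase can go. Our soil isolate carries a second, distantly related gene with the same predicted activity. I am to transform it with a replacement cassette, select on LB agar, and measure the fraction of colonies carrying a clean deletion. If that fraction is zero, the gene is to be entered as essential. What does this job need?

That second gene catches my eye. With a possible backup for a wall enzyme, a viable mutant is plausible even if LB selection gives me nothing.

Walled *Kitasatospora viridifaciens* has this arrangement, with MglA able to replace MurG. Routine maltose-yeast extract plates yield no *murG* deletions, but high-sucrose L-phase medium (LPMA) does, and the mutants then develop and sporulate normally on the routine plates. Whether LPMA wakes up the backup gene or buys time for a compensating mutation, I would set up the same comparison. I can't count on it working in *Bacillus*, but I also can't read zero on LB as proof of essentiality.

First, I'll prepare complete LPMA with horse serum, since sweetened LB might lack something that matters. I'll check that our isolate grows on it and that the antibiotic still suppresses untransformed cells.

Second, I'll do one transformation with the knockout cassette and divide it equally between selective LB and selective LPMA. That way, differences in competence or DNA quality can't explain a difference between the media.

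Third, I'll handle a deletion of a dispensable gene, such as *amyE*, in the same way. If that fails on either medium, a zero for my target there tells me nothing.

Fourth, I'll purify candidates on the medium they came from. I don't want to guess which step is the vulnerable one, so nothing leaves LPMA until sensitive PCR finds no intact target, using primers that won't amplify its relative.

Fifth, I'll calculate confirmed deletions per colony screened for each construct on each medium.

Finally, I'll move confirmed mutants to LB and compare them with the parent, including their penicillin and ampicillin sensitivity, as healthy colonies can hide a weaker wall.

If both arms fail with good controls, I'll record the gene as possibly essential and try depletion. Otherwise, I'll build the strain on whichever medium delivers confirmed deletions.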